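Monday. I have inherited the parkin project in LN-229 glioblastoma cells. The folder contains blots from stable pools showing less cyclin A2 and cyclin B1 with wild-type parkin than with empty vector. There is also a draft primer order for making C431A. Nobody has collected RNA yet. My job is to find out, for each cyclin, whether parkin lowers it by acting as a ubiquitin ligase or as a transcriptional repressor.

What would I learn if C431A brought both bands back? I would be tempted to say degradation, but changing that residue can knock out repression too. The serine substitution has that weakness, and although I don't know how alanine behaves, I have no grounds to trust it. I could misassign the whole effect.

I need working enzyme that is kept away from promoters. I'll replace the order with primers that put a nuclear export signal (NES) at the N terminus of wild-type parkin, then compare that pool with empty vector (EV) and wild type (WT).

First I must show that it moved. I'll use immunofluorescence and fractionation to score nuclear/(nuclear + cytoplasmic) signal, expecting some to stay behind. Next comes dose. The fusion could be much scarcer than WT and look inactive for that reason, so I'll titrate WT to match. If either cyclin still falls, that will help reassure me that the tag has spared the ligase.

Then I'll calculate R = (EV − NES)/(EV − WT) for each normalized cyclin band. Near zero, the effect needs the nucleus and probably reflects repression. Around one or above, something cytoplasmic suffices, probably degradation. In between, I have either both mechanisms or leaky export. I mustn't call R the fraction due to degradation, since crowding parkin into the cytoplasm may boost that route.

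I need RNA from every pool. The separation counts only if the fusion loses the mRNA repression that WT shows. Recovery of both message and protein would point to transcription, whereas recovered message with persistently low protein would point to dual control.

To finish, I'll test repression by ChIP and a reporter missing the binding site, and degradation by co-immunoprecipitation followed by a cycloheximide chase. The chase should include WT, because export would also remove any nuclear degradation and defeat the separation. This strategy has little validation behind it, so my own controls must establish it in these cells.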